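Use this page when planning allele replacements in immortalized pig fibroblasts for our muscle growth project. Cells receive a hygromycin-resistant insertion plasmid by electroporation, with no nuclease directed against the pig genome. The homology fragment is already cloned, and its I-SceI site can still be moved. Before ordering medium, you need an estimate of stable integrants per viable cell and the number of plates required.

1. Position the site about 1 kb from the variant, flanked by homology. Closer variants tend to be lost, although the best distance is uncertain.
2. Leave the donor circular and let the cells cut it. Use 10 micrograms with about 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. Routine linearization can forfeit over half the colonies and all detectable targeting.
3. Pilot this against pre-cut donor and nuclease-free circular donor, topping up DNA with empty vector. The advice comes from one human cell line, and pig cells may favor linear DNA. Initially allow triple the cells for pre-cut donor.
4. Seed about 500 cells per condition without hygromycin to correct for survival. Divide resistant colonies by cells plated and by plating efficiency to get integration frequency.
5. Calculate plates as wanted clones / (integration frequency × viable cells per plate × targeted fraction × retention fraction), because most integrants are random.
6. Amplify both junctions, since one alone can mislead. Sequence the variant before and after counterselecting against the backbone, because resolving the duplication can remove it.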